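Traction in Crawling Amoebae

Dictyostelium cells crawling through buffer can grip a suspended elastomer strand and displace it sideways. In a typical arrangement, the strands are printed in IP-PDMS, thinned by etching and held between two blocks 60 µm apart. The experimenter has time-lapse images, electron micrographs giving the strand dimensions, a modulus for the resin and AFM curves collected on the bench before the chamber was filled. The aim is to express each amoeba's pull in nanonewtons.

Each displacement in the images is the amoeba's force divided by the stiffness that the strand has in buffer. Filling the chamber can by itself lower that stiffness by a factor of about six, so the bench curves may overstate every pull severalfold.

Working from dimensions and modulus produces the opposite error. An immersed strand can remain three to eight times stiffer than stress-free models suggest. One unconfirmed explanation is that shrinkage leaves tension, which liquid only partly relieves. Such disagreement need not indicate faulty dimensions. These models should supply neither the stiffness nor a large-deflection correction, which exaggerates stiffening when tension dominates.

The strands must therefore be calibrated in buffer.

1. Place test strands beside the substrate edge and turn the substrate through 90°, aligning the AFM's push with the strand's thin width.
2. Fit a calibrated tipless cantilever. Its spring constant k_c should lie between a third of and three times the expected immersed stiffness.
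3. Acquire slow curves in buffer on a rigid area and halfway along a strand. Form the slope ratio S, rigid over strand. For a cantilever inclined at θ, the stiffness is k = k_c/[(S − 1)cos²θ].
4. Repeat at the assay temperature throughout a recording period. Once wet, such strands generally change little with warming or over two days. Cover the amoebae's full range of displacement, and convert with the measured curve wherever it departs from a line.
5. Track the midpoint displacement δ while the cells are alive, avoiding distortion from fixing or drying, and take F = kδ. Allow for the stiffer response towards either block.
6. Exclude strands touched by several amoebae or failing to straighten afterwards.

Evidence for the sixfold change is confined to one beam design and process. Comparing the new curves with the bench curves gives the factor for these strands.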